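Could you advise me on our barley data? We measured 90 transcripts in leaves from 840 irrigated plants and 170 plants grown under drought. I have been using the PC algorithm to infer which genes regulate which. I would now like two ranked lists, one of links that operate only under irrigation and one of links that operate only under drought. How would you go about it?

People usually compare one fitted graph per group, but your 840 plants will reveal weak shared links that 170 miss, making them look irrigation-specific.

Instead, refit on many resamples and record how often each link appears. For irrigation-only links, bootstrap both groups at full size and rank by irrigated frequency minus drought frequency. Downsampling here usually costs more real signal than it removes bias.

For drought-only links, repeatedly draw 170 irrigated plants without replacement and subtract their frequencies from the drought bootstrap frequencies. This preserves drought power and typically ties or improves overall ranking (AUROC).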